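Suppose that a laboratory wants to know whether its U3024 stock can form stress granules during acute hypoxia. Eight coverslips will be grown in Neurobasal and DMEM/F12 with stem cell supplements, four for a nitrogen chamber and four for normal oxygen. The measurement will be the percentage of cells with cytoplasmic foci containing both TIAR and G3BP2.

Fix immediately, and repeat a low count in pyruvate-free DMEM before accepting it. Both rules follow from how a cell comes to be counted:

Fraction scored = fraction that forms granules × fraction of those still positive at fixation.

The first factor depends on conditions as well as ability. It reaches roughly two thirds after an hour below 1% oxygen in pyruvate-free DMEM, but may be small in Neurobasal. The second falls once oxygen returns, reaching zero within 15–30 minutes in U251 cells. Either factor can bring the product close to zero, so a low score alone cannot demonstrate inability.

To raise the first factor, transfer all coverslips to serum-free, high-glucose DMEM with glutamine and no pyruvate about an hour beforehand. Discard half the liquid to limit dissolved oxygen, flush the chamber with nitrogen for ten minutes, and expose the hypoxic set for one hour in all. To hold the second factor near one, add fixative as the chamber opens.

Judge the stock by comparing that count with its normoxic control.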